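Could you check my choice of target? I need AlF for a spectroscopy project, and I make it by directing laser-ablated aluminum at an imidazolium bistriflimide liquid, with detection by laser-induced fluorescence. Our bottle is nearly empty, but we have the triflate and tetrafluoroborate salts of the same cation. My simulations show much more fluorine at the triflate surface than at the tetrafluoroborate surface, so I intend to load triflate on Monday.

Ranking by exposed fluorine would give you the weaker source. Expect triflate to deliver a tenth or less of your present signal, although it shares bistriflimide's trifluoromethyl groups. Tetrafluoroborate should roughly match your present signal despite exposing far less fluorine. Competing chemistry probably causes the triflate deficit, though the mechanism is unproven.

Load tetrafluoroborate, and plan from each anion's measured response. These estimates come from one apparatus, so use your remaining bistriflimide to check them. Alternate candidate and reference at identical fluence, integrate over ablation–probe delay until just before wall-scattered AlF returns, and divide the candidate's integral by the reference's.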